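Dear Tomas,

Tiny error bars can ruin a free energy curve. Simulators sometimes tell their curve fitter that sampling scatter is the only noise there is. The model's own shortcomings then have nowhere to go, so the fitter shortens its smoothness scale and traces meaningless bumps. Lock one setting wrongly, and another will compensate.

That brings me to your project.

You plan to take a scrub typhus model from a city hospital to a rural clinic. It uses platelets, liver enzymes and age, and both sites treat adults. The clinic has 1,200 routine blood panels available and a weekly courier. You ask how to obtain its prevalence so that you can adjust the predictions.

You may be drawn to expectation-maximisation (EM), which needs only those panels. But it locks something too, and leaves a single number to soak up any mistake. The city's score distributions for cases and non-cases are your fixed noise, and prevalence is your smoothness scale. If rural patients' other fevers lower platelets more, I'd suspect an overestimate, and overdiagnosis after adjustment. Dengue models tend to err that way under EM, probably through such site differences. Averaging raw predictions is typically less biased there, but neither method is trustworthy.

The simulator can simply let the noise vary, whereas you need new information. Send samples from about 400 consecutive eligible patients for reference testing, whatever their scores. Their confirmed positive fraction, good to about five percentage points, is the prevalence to use in your adjustment.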